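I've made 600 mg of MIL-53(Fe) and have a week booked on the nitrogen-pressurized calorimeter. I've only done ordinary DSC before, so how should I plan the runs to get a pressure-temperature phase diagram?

I'd run heating and cooling scans at a series of fixed pressures, then plot the transition onsets against pressure. Nitrogen can enter the pores, so the diagram may reflect adsorption as well as compression. Within hours it can also change a flexible framework lastingly, shifting the transition by tens of kelvin and leaving much of the powder inactive. MIL-53(Fe) may be unaffected, but check before combining runs.

Before your week starts, check the batch by powder diffraction, TGA and ordinary DSC. Remove residual linker and DMF, then dry it under vacuum at about 150 °C overnight. It rehydrates quickly, so load it dry. Dry MIL-53(Fe) stays closed much more stubbornly than the aluminium version, so check that a transition is plausible within the instrument's range.

- On day one, get trained on the pressure system, leak test, and run a standard and empty-cell baselines at low, middle and high pressure.
- On day two, scout those pressures at 2 to 5 K/min, from the lowest accessible temperature to about 150 °C. Use 50 to 100 mg in a large cell, or 5 to 10 mg in a pierced pan. Hold at top pressure overnight, then compare a wide ambient DSC scan and diffraction pattern with those of fresh, dry powder.
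- On days three to five, measure six to eight isobars where peaks appeared, with two or three cycles each at 1 to 2 K/min over a narrower window.
- Use the remaining time to repeat one isobar at half the rate to assess lag, repeat your first to check for damage, and confirm one on fresh powder.

Allow about 30 minutes to settle after each pressure change, and use the pressure logged at the transition, since it drifts with temperature in a closed cell. Vent slowly near room temperature, with good ventilation, so powder stays out of the lines.

If the overnight hold changed the powder, continue exposure until it stabilizes, then map it as a new material. Quantify its phase fractions and fit only pressurized points, since gas may escape on venting.

Plot heating and cooling boundaries separately to show the hysteresis. Strong curvature at low pressure suggests adsorption, which you can test by comparing with helium, if permitted, because it barely adsorbs. For a purely mechanical response, encapsulate the powder with a nonpenetrating oil in a deformable capsule.

If scouting shows nothing, try pressure steps at a fixed low temperature. Keep 200 mg back, since assigning the phases will need diffraction under gas.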